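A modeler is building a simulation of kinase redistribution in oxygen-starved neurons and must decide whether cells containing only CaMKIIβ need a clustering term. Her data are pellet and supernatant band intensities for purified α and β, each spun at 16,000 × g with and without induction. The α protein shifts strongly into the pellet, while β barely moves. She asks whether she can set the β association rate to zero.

The β values come from a spin suited to α. If a fraction c clusters, the spin collects a share e of clusters, and free enzyme pellets with background b, then P/(P + S) = ce + (1 − c)b. Induction therefore adds c(e − b). Because β clusters sediment slowly, probably being smaller or looser, e is low and a flat result cannot justify zero. Raise e before deciding: pre-clear stock for 45 min, then spin induced and control reactions for 30 min, all at 100,000 × g and 4 °C. Keep the term if induced pelleting exceeds control.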